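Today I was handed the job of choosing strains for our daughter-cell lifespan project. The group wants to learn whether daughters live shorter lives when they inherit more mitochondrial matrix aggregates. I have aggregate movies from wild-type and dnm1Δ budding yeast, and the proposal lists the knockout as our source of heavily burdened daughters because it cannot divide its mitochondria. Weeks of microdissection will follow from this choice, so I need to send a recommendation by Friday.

We should use dnm1Δ fzo1Δ as the candidate source. With only DNM1 gone, fusion weaves nets that concentrate aggregates, so our supposedly burdened daughters might be cleaner than wild type. Removing FZO1 next keeps the mitochondria tubular. I will also build dnm1Δ mgm1Δ, whose presumably discontinuous matrix should limit leftover clustering, and retain dnm1Δ purely for morphology. Before anyone dissects, I will confirm shape and measure clustering and inheritance after a 90-minute induction. Since these mutants also lose fusion, I cannot automatically blame shorter lives on aggregates or fission.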